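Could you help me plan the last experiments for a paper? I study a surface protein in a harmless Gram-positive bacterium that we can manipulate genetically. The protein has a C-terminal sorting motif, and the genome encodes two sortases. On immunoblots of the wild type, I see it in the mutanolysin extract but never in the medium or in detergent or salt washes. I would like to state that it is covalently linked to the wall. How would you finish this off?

A protein can show your entire pattern in cells that have no sortase at all. Detergent and salt disrupt only certain non-covalent interactions, whereas mutanolysin also releases material that is firmly bound or trapped. Evidence for this mimicry is limited and its frequency is unknown, so test your own protein. The first step matters most.

1. Delete both sortases, or mutate the sorting motif. A single deletion may leave the other enzyme attaching your protein. Also obtain a strain lacking the protein, to establish antibody specificity.

2. Grow these beside the wild type and save the medium. Divide each cell pellet into four aliquots. Give one 0.5% SDS for 90 minutes at 25 °C, one 1 M LiCl for an hour at 42 °C, one buffer alone, and one mutanolysin in 0.5 M sucrose with protease inhibitors. Neither wash substitutes for the other.

3. Calculate cell equivalents as optical density multiplied by culture volume, and load them equally. Show that your washes extract a protein known to bind non-covalently.

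4. Compare the strains in every fraction. Look for a gain in the mutant's medium or washes, which counts even when its wall digest still gives a substantial band. Protein removed from intact cells by a mild wash can be regarded as not covalently wall-bound.

5. If the strains look alike, fractionation has no answer to give. Boil purified walls in SDS and test whether the protein remains, or seek the peptidoglycan-linked peptide by mass spectrometry. Both are standard, though I cannot promise how a stubbornly retained protein will behave.

6. Word the paper accordingly. Your present data show tight wall association, compatible with sortase anchoring but not excluding strong non-covalent binding. A shift in the mutant lets you claim sortase-dependent or motif-dependent anchoring. Say that you have demonstrated the bond only if you have analyzed it chemically.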